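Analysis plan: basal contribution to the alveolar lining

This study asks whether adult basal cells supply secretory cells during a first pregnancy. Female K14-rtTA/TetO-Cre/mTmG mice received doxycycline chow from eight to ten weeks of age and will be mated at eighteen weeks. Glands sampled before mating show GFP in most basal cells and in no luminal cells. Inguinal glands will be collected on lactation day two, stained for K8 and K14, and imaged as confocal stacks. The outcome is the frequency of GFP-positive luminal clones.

The primary comparison will be with triple-transgenic littermates that never receive doxycycline, collected on day two of their first lactation. The premating baseline is insufficient because this driver can recombine the reporter in luminal cells during pregnancy, regardless of washout. Such leak could explain every small clone. Its supporting evidence is qualitative, so we will measure it here.

For each mouse, we will divide luminal clone number by epithelial volume and record clone sizes and the labeled luminal fraction. We will then calculate the following, with a confidence interval based on mice as replicates:

Excess = mean induced clone density − mean never-induced clone density.

Without a clear excess, clones will be reported as probable doxycycline-independent recombination that does not establish basal origin. Green basal neighbors will not count as support, since most basal cells are labeled.

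An excess could still reflect rare luminal labeling during the pulse. We would therefore label luminal cells almost completely using K8-rtTA, with its own never-induced controls, and test for dilution after pregnancy in ducts and alveoli separately. Any decline would also require excluding expansion of unlabeled luminal cells.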